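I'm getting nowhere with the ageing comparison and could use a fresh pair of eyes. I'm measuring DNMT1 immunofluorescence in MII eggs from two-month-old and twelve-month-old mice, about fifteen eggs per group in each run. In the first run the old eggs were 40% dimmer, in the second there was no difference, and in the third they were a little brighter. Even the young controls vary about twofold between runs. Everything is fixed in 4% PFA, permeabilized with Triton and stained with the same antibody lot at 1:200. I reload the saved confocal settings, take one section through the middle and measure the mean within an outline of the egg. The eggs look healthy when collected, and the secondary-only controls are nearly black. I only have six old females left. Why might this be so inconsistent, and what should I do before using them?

Most likely, technical variation is swamping any age effect. Twofold shifts between runs are common even with saved settings, but the reversal suggests that the groups also differ in handling within runs, or that you're seeing individual mice. With one or two females per group, fifteen eggs give little real replication.

DNMT1 is also very abundant and often looks cortical, so limited antibody penetration and section depth can change your mean considerably. Reanalyse your existing images for rim and interior separately, by mouse where possible. Variable rims with dark centres suggest penetration or fixation problems, while uniform shifts suggest staining or laser drift.

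Save the old females until you can split one pool of young eggs, stain the halves independently and get agreement within roughly 10 to 15%. Titrate the antibody, time fixation and Triton exactly, and standardize egg number, drop volume and mounting spacers. Match the wait after fixation too, since overnight storage or staining can give cytoplasmic lattice proteins a false rim. That varies between labs and may not apply to DNMT1, so if your rims vary, compare young eggs given a one-hour primary immediately or after a night in buffer.

Then pair each old female with a young one, matching time after hCG. Keep each mouse's eggs separate, stain from one master mix, and image alternately in one session. Analyse background-subtracted means per mouse, with run as a blocking factor. Six mice may reveal a large difference but miss a subtle one.

If the pilot won't agree, or total DNMT1 is your real question, use a western blot with equal egg numbers. It is abundant enough that a few eggs may suffice, which you can establish with young ones.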